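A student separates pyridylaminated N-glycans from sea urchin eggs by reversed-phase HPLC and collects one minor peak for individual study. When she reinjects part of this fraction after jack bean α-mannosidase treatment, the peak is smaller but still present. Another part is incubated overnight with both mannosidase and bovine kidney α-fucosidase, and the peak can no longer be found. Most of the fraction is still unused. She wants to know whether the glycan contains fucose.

**1. Most people would first conclude that it does, since adding fucosidase removed the peak. Why is that unsafe?**

The added preparation may include β-N-acetylglucosaminidase at up to around 0.2%. With little substrate and a whole night to act, this appears sufficient to remove a terminal GlcNAc. The arm beneath is then open to mannosidase, which cuts the glycan down to Man1GlcNAc2. A hybrid or truncated complex glycan with no fucose can thus vanish, whichever column or label is used.

**2. How should she establish what the fraction contains?**

She should begin with the enzyme certificates, treating the substrates of every listed side activity as candidates. She then sets up four portions, containing no enzyme, glucosaminidase, mannosidase or fucosidase. The glucosaminidase portion matters most, because cleavage there shows terminal GlcNAc on a glycan that wholly or partly withstands mannosidase.

She should identify the products using pyridylaminated standards on her own column, as HILIC retention values do not apply. Finding Man1GlcNAc2 after the double digest settles nothing, since either explanation produces it.

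A glycan can have both terminal GlcNAc and fucose, so she also needs a mass spectrum of the untreated fraction. Allowing for the label, she looks for 146.06 Da per fucose and 203.08 Da per GlcNAc. Fucose found by mass is valid regardless of enzyme purity, and linkage work can follow.

**3. How can she check the enzyme, and what should she record meanwhile?**

The contaminant explanation rests on indirect evidence, and preparations differ. She should expose a non-fucosylated standard ending in GlcNAc to her fucosidase, keeping substrate quantity, dose and duration unchanged. If it loses GlcNAc, she needs recombinant fucosidase or a briefer incubation that still digests a fucosylated standard.

Until then, she records a mannosidase-resistant glycan, possibly GlcNAc-terminated, whose loss may reflect glucosaminidase and whose fucosylation is unestablished. She omits it from fucose totals and takes its abundance from the original, undigested chromatogram.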